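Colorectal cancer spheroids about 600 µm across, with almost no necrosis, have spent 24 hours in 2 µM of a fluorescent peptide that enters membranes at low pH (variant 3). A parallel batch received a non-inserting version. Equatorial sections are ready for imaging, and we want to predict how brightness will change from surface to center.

Count what is retained over the whole day. At depth d, signal is roughly adsorption A(d) plus insertion rate k(d) multiplied by time. Penetration alone predicts inward fading, but this peptide, pHLIP, probably stays once inserted, so even slow insertion accumulates. Adsorption makes the outer 50 µm moderately bright. Both terms are small at roughly 50-100 µm, giving a trough. Deeper, acidity raises k, making the core much brighter than the rim. Evidence comes from one cell line, so confirm that your control leaves the core unlabeled.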